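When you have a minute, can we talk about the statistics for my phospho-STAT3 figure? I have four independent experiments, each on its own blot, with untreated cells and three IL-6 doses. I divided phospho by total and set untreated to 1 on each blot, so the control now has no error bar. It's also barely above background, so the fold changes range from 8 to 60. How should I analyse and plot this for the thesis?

Stop setting untreated to 1, and analyse the log of the phospho/total ratios with experiment as a blocking factor. Your control is barely above background, so dividing by it turns tiny measurement errors into large swings. Much of that 8 to 60 range is probably noise in the denominator.

Go back to the background-subtracted intensities, check that the strongest bands aren't saturated, and calculate phospho/total for each lane. Take logs and run a repeated-measures one-way ANOVA, matched by experiment, with n = 4. The matching absorbs differences in overall signal between blots. Use Dunnett's test for each dose against untreated, or Tukey's if you also want comparisons between doses. In Prism, enter one experiment per row and one condition per column.

If the untreated values are zero, negative or indistinguishable from blank membrane, don't add an arbitrary constant to make the logs work. Report them as below the limit of quantification and analyse only the three doses, testing for a trend if dose dependence is the question. This is also the better analysis if the control is far noisier than the rest on the log scale. Avoid Friedman or Wilcoxon tests, which have little power with four experiments.

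For the figure, divide each ratio by the sum of the four ratios on its blot. This gives every condition, including untreated, its own spread. Plot all four points per condition, with a different symbol for each experiment and the mean and SD, beside a representative blot. Percentage of the top dose is a more familiar alternative, although that group then loses its error bar. Neither scaling changes the matched analysis of logs.

In the text, say that IL-6 induced phosphorylation from near-background levels in all four experiments, and avoid quoting a precise fold change. The legend should give the normalisation, the test and what n represents. You shouldn't need to repeat any experiments unless the bands are saturated.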